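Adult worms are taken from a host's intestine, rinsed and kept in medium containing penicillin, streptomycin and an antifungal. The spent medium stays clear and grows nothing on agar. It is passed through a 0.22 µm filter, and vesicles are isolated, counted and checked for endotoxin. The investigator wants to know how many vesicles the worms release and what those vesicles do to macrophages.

Start with what reaches the counter:

Particles counted = worm vesicles + debris + microbes that co-purify.

Gut worms can bring mycoplasma with them. Having no wall, it survives penicillin, and it often tolerates streptomycin. Being small and pliable, it can cross the filter and follow vesicles through isolation. It rarely clouds medium, generally fails to show on routine agar and makes no lipopolysaccharide. Every check can therefore pass while the last term adds particles and stimulates macrophage TLR2. That term's size is unknown, so it must be prevented during culture.

It follows that you need another drug and another test. Wash at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B, using four 15-minute and then three one-hour changes. Keep all four at half strength in serum-free RPMI, renewed daily. Pool only daily harvests that pass both mycoplasma PCR and plating.

These doses rest on limited experience with Ascaris suum. For other worms, compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin.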